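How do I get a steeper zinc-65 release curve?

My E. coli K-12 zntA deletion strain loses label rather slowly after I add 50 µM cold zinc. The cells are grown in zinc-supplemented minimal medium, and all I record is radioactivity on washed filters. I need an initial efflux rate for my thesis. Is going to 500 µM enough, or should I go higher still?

Going higher could make the curve shallower. You have removed a major zinc exporter, and cold zinc still enters the cells. Any surplus can inhibit them and compete with internal tracer for the remaining exporters.

Find the concentration that halves this mutant's growth in your medium (IC50). Try about a tenth of that, even if it is below 50 µM, provided it greatly exceeds your tracer. Add neighboring doses and a no-chase tube. Then get ICP-MS totals before and after each treatment, because filter counts hide cold zinc accumulation. If release slows while totals shoot up, you have overloaded the cells and should step down. You have not shown that they export less zinc overall.

If reuptake worries you, try 100 µM EDTA in parallel, which adds no metal. Fit C(t) = C0 × exp(−kt) and take k × C0 as your rate, but also compare k and the fraction retained, as an overestimated C0 exaggerates it.

The slowdown has only narrow experimental support, so use that dose series to check your strain.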